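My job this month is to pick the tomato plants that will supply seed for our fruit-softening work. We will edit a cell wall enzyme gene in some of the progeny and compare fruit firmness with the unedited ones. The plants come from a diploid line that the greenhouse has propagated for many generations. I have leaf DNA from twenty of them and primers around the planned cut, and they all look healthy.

Ordinarily I would sequence the amplicon and keep whatever matches, but that would also pass a plant with the region deleted from one chromosome. On selfing, about a quarter of its seed would lack the region altogether, contaminating my unedited group. An edit opposite the deletion would also look homozygous.

So I will add digital PCR, comparing the target with a single-copy nuclear gene, and save seed only where the ratio is close to 1. Half that marks a carrier. Any leaf sample that repeatedly amplifies an unlinked control but not my target gets investigated as a possible double loss.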